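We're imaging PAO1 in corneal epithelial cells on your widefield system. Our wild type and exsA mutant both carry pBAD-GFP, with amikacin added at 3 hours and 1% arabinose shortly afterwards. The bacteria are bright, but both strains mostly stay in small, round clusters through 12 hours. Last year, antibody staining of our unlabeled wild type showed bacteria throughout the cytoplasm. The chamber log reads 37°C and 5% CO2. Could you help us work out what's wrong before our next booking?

My best bet is the label. Inducing pBAD-GFP with arabinose can reduce type III secretion, which wild type needs to spread through the cytoplasm. It can then stay in small, round vacuolar clusters like the exsA mutant, however bright it looks. That would fit last year's unlabeled result, though the size of the effect needs checking in your hands. You may also have picked a defective transformant, used a different PAO1 subline from last year's, or mixed up the stocks.

Before booking, streak both GFP strains and last year's unlabeled wild type from the freezer and check exsA by PCR. Grow them for about four hours in LB with 5 mM EGTA and 20 mM MgCl2, then blot TCA-precipitated supernatants for ExoS, loading by OD. Include both wild types with and without 1% arabinose. For a quicker check of the stocks, infect spare cells at an MOI of 10. Wild type should round them within three to four hours, while the mutant should leave them flat.

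If secretion drops only with arabinose, replace pBAD-GFP in the wild type with a T3SS-promoter GFP reporter such as pJNE05, which needs no inducer. Lowering the arabinose isn't an established fix. Keep pBAD-GFP for the exsA mutant, which can't activate the reporter and stays in vacuoles regardless. The reporter misses T3SS-off bacteria and so undercounts vacuolar wild type. Add inside/outside antibody staining if you need the whole population, and don't compare brightness between labels.

If the GFP wild type fails to secrete even without arabinose, put the reporter into last year's stock and test three or four colonies before freezing. An intact exsA gene doesn't clear the current clone, since mutations elsewhere can also reduce secretion.

If secretion is normal, look at the infection conditions. Cells with cytoplasmic bacteria can round up and wash away, or become leaky and admit amikacin, leaving mostly vacuolar clusters. Change medium gently, add propidium iodide, and check your existing movies for cells that fill and then disappear. Match last year's medium, MOI and cell passage as closely as you can.

Finally, infect coverslips with labeled and unlabeled wild types, fix at six and eight hours, and repeat the antibody stain. Cytoplasmic bacteria that stain but lack GFP point to plasmid loss or poor induction, while clusters in both point to the cells or protocol. I'd hold the booking until the wild type spreads with the label you'll use.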